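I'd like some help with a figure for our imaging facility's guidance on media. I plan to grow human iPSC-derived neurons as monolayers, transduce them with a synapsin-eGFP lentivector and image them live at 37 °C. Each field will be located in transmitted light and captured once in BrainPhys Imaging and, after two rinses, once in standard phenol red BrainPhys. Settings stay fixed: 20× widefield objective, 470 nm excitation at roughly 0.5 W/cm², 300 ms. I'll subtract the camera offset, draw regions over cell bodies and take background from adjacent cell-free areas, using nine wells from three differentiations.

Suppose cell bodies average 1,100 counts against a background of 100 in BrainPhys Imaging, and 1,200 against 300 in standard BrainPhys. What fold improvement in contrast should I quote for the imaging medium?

Quote about a 3.3-fold improvement, defining contrast as (cell body − background)/background. That gives 1,000/100 = 10 in BrainPhys Imaging and 900/300 = 3 in standard BrainPhys. The simple cell-to-background ratios would be 11 and 4, a 2.75-fold improvement, so put the definition in the legend.

Because standard medium always comes second, I checked whether bleaching from the first image could be penalising it. One exposure delivers only 0.15 J/cm². As a rough estimate, that excites each eGFP molecule some 50 times, whereas it typically survives on the order of 100,000 excitations. The expected loss is therefore around 0.1% or less, and finding fields in transmitted light adds almost nothing. The imaging order is fine as planned.

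Most of the improvement comes from the threefold lower background, as you would expect from a medium formulated to reduce autofluorescence. The net cell signal differs only modestly, at 1,000 versus 900 counts.

For the figure, calculate the paired contrast ratio for each field, average within wells and then within differentiations, and show the three differentiation means with the nine wells behind them. Display both example images on the same intensity scale. A suitable caption would be: “BrainPhys Imaging gave approximately 3.3-fold higher background-subtracted contrast than standard phenol red BrainPhys in eGFP-expressing neurons (20× widefield, 470 nm excitation).”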